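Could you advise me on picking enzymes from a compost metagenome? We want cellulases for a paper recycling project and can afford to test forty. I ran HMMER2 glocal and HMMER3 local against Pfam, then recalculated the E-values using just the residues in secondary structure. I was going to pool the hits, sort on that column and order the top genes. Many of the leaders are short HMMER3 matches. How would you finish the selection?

Those short matches arise because HMMER3 filters for promising sequences and reports their best-scoring stretches, whereas glocal HMMER2 must span the model. Probably in part for that reason, HMMER3's wrong-superfamily hits look more convincing after core rescoring, and your pooled sort would favour them.

I would first put proteins of known structure through both searches. Assign each superfamily all of its models and collect the hits to any others. That gives you two sets of wrong answers, one per program.

For each compost hit, calculate FPR as the share of its own program's wrong answers with an equal or smaller core E-value. Pair hits to the same model that overlap by 90% or more, then require FPR ≤ 0.01. HMMER3 will probably need an E-value around a thousandfold smaller to qualify. That factor is not widely established, so try your cutoffs on superfamilies you left out.

Rank survivors by averaging (1 − FPR) × model coverage across both programs, entering zero where one found nothing. Fragments will sink, and you can take your forty from the top. The 0.01 is not the chance that a chosen gene is wrong.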